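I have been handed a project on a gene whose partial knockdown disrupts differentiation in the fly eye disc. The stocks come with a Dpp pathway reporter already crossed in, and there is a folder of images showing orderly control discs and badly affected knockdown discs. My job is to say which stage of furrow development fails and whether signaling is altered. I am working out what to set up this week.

Images like these come from putting one reporter into both groups and assuming that its effects cancel. They cancel only if it does the same thing to healthy and weakened tissue. A control disc may have capacity to spare, while a knockdown disc near its threshold could lose a furrow that would otherwise just have moved slowly. I could end up studying initiation when the gene's own defect is in progression.

So I first need the driver and the knockdown, each with and without the reporter, ideally as siblings in one incubator. I will score furrow presence, eye field area and the Elav-positive share of the field without consulting the reporter channel. Nobody knows how common these interactions are, so my own crosses have to decide.

My description of the defect will come from reporter-free discs, where posterior medial photoreceptors would establish initiation. My Dpp measurement will come from phospho-Mad in that genotype too. I will trust the inherited images only if the reporter leaves severity unchanged in a knockdown that could still get worse.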